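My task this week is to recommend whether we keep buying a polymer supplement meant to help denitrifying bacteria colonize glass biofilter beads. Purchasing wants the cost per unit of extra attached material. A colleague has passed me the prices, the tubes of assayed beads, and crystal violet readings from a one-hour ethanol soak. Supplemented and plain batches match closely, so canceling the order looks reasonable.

My cost figure divides by the gain in attachment, which could look like zero simply because supplemented films hold back more dye from ethanol. First I'll re-elute all the same beads for an hour in an equal volume of 10% acetic acid and read at 570 nm. Using standards in each solvent, I'll convert both fractions to mass (blank-corrected absorbance × dilution × volume / slope) and add them, with sterile beads from each medium as blanks. The difference in totals, with its confidence interval, goes into the costing as stainable material.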